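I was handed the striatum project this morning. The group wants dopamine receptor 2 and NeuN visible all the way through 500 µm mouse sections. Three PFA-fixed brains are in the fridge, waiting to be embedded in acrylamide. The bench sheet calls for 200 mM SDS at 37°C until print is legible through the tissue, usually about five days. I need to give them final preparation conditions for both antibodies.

Reading print through a section won't tell me whether its epitopes have survived. At this thickness and temperature, labeling tends to peak within one to two days of SDS and loses depth by day three, probably because the detergent harms the targets. Not every lab finds the same thing, so I'll let these two antibodies settle it.

From each brain I'll prepare one-, two- and three-day sections. I also need matching sets with and without PFA in the gel, since it enables receptor labeling but impairs NeuN.

All of them will get 5 µg/mL antibody for 20 hours at room temperature, followed by full-depth imaging at shared settings. For each channel I'll segment every plane, subtract the mean outside the mask from the mean within it, and find where that difference falls to half its peak. I'll distrust any deep but dim profile, because lost epitopes let antibody travel further.

The best bright condition gets a three-day stain to confirm the center. If the targets need different gels, I'll use separate sections.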